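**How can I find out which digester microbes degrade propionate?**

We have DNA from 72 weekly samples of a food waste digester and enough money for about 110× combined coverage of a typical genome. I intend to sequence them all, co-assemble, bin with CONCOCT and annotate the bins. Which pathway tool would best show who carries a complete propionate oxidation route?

**Best answer:** Coverage comes from randomly drawn reads, and at your 1.5× per sample, chance and pseudocounts distort CONCOCT's log profiles. Pathways can then be split or misassigned, whichever annotator you use.

Sequence about 15 contrasting weeks at 7× instead, and give each its own coverage column after co-assembly. If you need all 72, bin raw counts with a multinomial mixture such as MetaGen, which benefits from extra samples.

Labs report mixed results here, so first simulate both designs at 110× and compare binning accuracy.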